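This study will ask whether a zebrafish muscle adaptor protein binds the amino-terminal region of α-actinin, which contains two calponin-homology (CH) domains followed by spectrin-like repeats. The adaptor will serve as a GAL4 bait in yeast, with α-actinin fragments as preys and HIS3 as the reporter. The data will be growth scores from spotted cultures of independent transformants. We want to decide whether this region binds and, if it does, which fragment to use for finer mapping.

The usual design cuts preys between domains and treats those with little growth as poor binders. Its flaw is that a complete domain can contain an element that suppresses the signal. With a LexA paralemmin-1 bait, mouse βII-spectrin gives no signal with both CH domains present, a weak one without CH1, and a strong one when the first CH2 helix is also removed. That benefit is not established for α-actinin or GAL4 baits, but one extra construct is cheap, so we will include the equivalent cut.

First, we will mark helices and domains on a structural model of zebrafish α-actinin. We will place the cut by the position of the helix, without copying spectrin's residue numbers.

Second, alongside the ordinary domain preys, we will build a matched pair ending after the first repeat. One will keep CH2 whole, and the other will start just after its first helix. They will share the same vector, linker and tag. This pair is the central comparison.

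Third, each prey will be tested with the adaptor bait and with empty bait vector.

Fourth, equal numbers of cells will be spotted on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole, and we will record the highest concentration supporting growth. Weak and strong interactors can be indistinguishable without the inhibitor.

Fifth, we will blot extracts from the same strains for prey levels.

A cut prey that grows with empty vector will be discarded. If the intact prey is scarce, we will correct its expression before making any claim of inhibition. If the pair behave alike, we will retain the intact domain. If only the cut prey is strong and levels are similar, we will use it for finer mapping and seek confirmation with full-length α-actinin, continuing even if that test is negative, since masking or extraction could hide the complex.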